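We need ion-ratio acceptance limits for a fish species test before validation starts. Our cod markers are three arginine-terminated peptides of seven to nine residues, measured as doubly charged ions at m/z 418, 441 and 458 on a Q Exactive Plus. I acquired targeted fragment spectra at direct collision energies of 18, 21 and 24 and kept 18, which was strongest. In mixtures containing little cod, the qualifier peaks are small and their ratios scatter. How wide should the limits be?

Fix the collision energy first, since the ratios depend on it and weak peaks inflate their scatter. Your best setting was also the lowest you tried. The series surrounds the value converted from the standard normalized energy of 27, but markers like these usually yield most signal at a direct setting of 10-12. Even 18 is probably destroying useful fragments.

Repeat the series upward from 10, the bottom of the instrument's range, in increments of 2, stopping once the areas are plainly dropping. Plot each strong fragment and the total. There may be no rising portion at all. If so, document 10 as the best available setting, with the true optimum possibly lower.

In mixed fish digest, select a quantifier free of interference and let its curve determine the energy, provided the qualifiers stay strong enough. Individual markers can differ, so verify each against normalized energy 27 with three injections per setting.

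Only then collect replicate ratios across your concentration range and set limits under your validation guideline. Ratios obtained at 18 will not carry over.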